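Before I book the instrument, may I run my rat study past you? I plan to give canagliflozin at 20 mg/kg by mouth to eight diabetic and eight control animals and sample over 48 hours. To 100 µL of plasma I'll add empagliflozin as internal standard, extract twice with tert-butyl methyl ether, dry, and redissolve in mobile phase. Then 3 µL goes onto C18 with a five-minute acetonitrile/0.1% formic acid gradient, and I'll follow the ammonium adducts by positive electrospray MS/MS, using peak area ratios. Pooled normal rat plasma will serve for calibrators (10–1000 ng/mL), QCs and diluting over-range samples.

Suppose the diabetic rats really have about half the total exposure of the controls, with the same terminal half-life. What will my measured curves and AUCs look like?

My first thought is that diabetic samples will be read against calibrators made in normal plasma. Empagliflozin should elute earlier than canagliflozin, so it won't necessarily correct for something that suppresses or enhances ionisation at just one retention time. Any effect shared by both kinds of plasma is absorbed by the calibration, though, so only a difference between them matters.

How large could that difference be? To erase a true halving, diabetic plasma would have to double the drug-to-standard response ratio. Glucose and salts stay almost entirely in the aqueous layer during ether extraction. Extra lipids will partly carry over, but triglycerides and most phospholipids are retained well beyond these drugs on C18, and only 3 µL is injected. I would also roughly expect peak concentrations of a few µg/mL at this dose, so the samples contributing most of the AUC will be diluted with normal plasma, bringing them closer to the calibrators. My rough estimate for the remaining bias is 10 to 15% or less, which spiked diabetic blank plasma would readily confirm.

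I also wonder about following ammonium adducts without adding an ammonium salt. These glucosides readily pick up background ammonium, although its supply can vary. Both compounds form the same kind of adduct, so the ratio should cancel much of that drift, and your QCs will reveal the rest. I see no reason for it to favour one group.

I expect your measurements to reproduce the real difference. The diabetic AUC should come out at about half the control value, and the terminal phases should be parallel on a semilog plot, giving the same half-life. If absorption rates are similar, the diabetic curve will sit about twofold lower throughout, reaching the 10 ng/mL limit about one half-life sooner if it gets there within 48 hours. I would book the instrument.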